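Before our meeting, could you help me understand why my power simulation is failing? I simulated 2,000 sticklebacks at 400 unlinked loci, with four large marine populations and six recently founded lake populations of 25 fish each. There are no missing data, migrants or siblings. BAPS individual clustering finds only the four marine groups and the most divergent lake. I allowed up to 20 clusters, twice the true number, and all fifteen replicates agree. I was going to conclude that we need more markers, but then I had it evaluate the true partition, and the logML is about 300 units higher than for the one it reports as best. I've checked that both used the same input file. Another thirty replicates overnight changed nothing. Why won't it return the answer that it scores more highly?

The search is stuck at a local optimum, most likely because your upper limit of 20 also sets how finely it starts. BAPS uses a greedy search, so it can miss a better partition when no single move leads towards it. Your lakes are each about 1% of the sample, so the starting clusters probably go mostly on subdividing marine fish. Once a lake is absorbed, moving one fish out scores worse even though moving all 25 scores better. Replicates share that weakness, which explains their agreement.

Raise the upper limit into the hundreds. Try 100, 300, 500 and 800, with about five runs each, giving the lakes a chance to start separately while surplus clusters merge away. The limit needed varies between datasets, so continue until logML matches or exceeds that of the true partition and stops improving. A plateau below that score means it's still stuck.

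If it still falls short, cluster each recovered group separately, combine the resulting assignments, and evaluate that partition on the full dataset. You can do this with real fish too, as it needs no knowledge of the truth. If you will know where each fish was caught, run group clustering by sampling site first and use its logML as the score to reach. If your version allows it, also start the individual search from that partition, which may work at a much lower limit.

Don't conclude that you need more markers yet, because these 400 already favour the true partition over the reported one. Record both logML values for every simulation, so you can separate search failures from lack of power.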